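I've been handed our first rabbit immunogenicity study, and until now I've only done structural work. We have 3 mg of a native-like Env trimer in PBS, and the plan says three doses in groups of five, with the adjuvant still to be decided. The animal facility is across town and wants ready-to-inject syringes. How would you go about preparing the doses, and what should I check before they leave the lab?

I'd use 30 µg per rabbit in 0.5 mL, given intramuscularly across both hind legs, subject to your approved protocol. Preparing six doses per five animals takes 540 µg per group overall, so 3 mg covers five groups.

Pass the stock through a low-binding 0.22 µm filter, remeasure A280 and snap-freeze single-use aliquots at −80°C. On a thawed aliquot, check SEC, negative stain and endotoxin, aiming below about 1 EU per dose.

A squalene emulsion such as AddaVax is an easy choice, mixed 1:1 with trimer at 120 µg/mL. A saponin adjuvant often gives stronger responses if you can get one. Avoid Freund's, which can distort the trimer. Carbomer-lecithin (Adjuplex) can strip even a thermostable Env trimer of its native epitopes within days at 37°C. Whether that weakens the response is uncertain, but if you're considering it, check binding over three days at that temperature first.

Before committing, rehearse the journey, because adjuvant can damage a trimer that looks perfect in PBS. Hold a formulated syringe for the longest likely delay, then compare it with a fresh mixture and plain trimer by ELISA or BLI. Use PGT145 or PGT151 for native structure and a non-neutralizing antibody such as 19b for opening, remembering that degraded trimer can be 19b-negative too.

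On each dosing morning, mix gently in a biosafety cabinet and fill low-dead-space Luer-lock syringes. Check volume, appearance and labels, cap them and send them at 2 to 8°C, away from direct contact with ice packs, for use that day. Keep a little back for testing, and make sure the facility takes pre-immune bleeds.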